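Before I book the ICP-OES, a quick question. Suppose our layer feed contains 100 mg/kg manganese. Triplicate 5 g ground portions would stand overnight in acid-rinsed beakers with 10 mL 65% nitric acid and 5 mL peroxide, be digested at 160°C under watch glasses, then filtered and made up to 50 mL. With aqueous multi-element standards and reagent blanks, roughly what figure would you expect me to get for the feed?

Let's follow the manganese. It starts mostly as supplemental oxide or sulfate, surrounded by grain and limestone. When we add acid, the limestone fizzes, but roughly half a gram consumes only about 10 of our 145 mmol of nitric acid. Overnight the manganese dissolves, with peroxide reducing any higher oxides, and by morning it is largely Mn(II).

Can it escape as we heat to 160°C? It forms nothing volatile here, so it could leave only in foam or spray. Five grams is a generous load, but the overnight stand and watch glasses help, and with gradual warming we should lose little. Some fat and other organic matter will probably survive this much acid. Still, at such low pH they hold Mn(II) poorly, so it passes through the filter as we rinse. We now have 0.5 mg in 50 mL, or 10 mg/L, stable while it waits for the instrument.

Finally, our ion enters the plasma with residual carbon, acid and roughly 4 g/L calcium, company that the standards lack. These can reduce aerosol transport and excitation, and reagent blanks won't correct that. As a rough estimate, we might lose 5 to 15% of the signal undiluted, which trims the figure without changing its scale. We have ample sensitivity to dilute tenfold and remove most of that effect.

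So we should expect roughly 90 to 100 mg/kg, perhaps in the high 80s if run undiluted. A tenfold dilution should read close to 1 mg/L, corresponding to about 100 mg/kg in the feed.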